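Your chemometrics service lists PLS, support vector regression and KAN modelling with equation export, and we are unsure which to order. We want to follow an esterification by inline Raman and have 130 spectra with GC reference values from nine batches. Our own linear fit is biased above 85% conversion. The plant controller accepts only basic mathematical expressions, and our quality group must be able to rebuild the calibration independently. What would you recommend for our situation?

Order PLS, and ask for a quadratic correction on its predictions or first few scores. That often removes mild curvature, needs only arithmetic, and can be rebuilt exactly by your quality group.

First check the GC values above 85%, since slow quenching or sampling delays can cause bias. Normalising to a stable Raman band may also help, provided the analyser or controller can do it.

Validate by leaving out whole batches, reporting the error above 85% separately, and request all preprocessing settings, full-precision coefficients and a worked example.

If the bias persists, try KAN on a few PLS scores and validate the exported equation itself. Ask for polynomial edge functions, so the network is already an arithmetic formula, and have quality confirm they can rebuild it. Converting a standard spline KAN can produce a different formula even with the same seed, so they would need to accept verifying a frozen one. Support vector regression is usually too unwieldy for such controllers.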